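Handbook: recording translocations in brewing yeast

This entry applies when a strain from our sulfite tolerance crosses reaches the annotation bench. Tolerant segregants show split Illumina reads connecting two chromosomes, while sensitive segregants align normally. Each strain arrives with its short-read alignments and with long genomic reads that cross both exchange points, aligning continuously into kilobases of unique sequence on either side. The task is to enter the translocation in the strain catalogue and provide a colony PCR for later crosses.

Short reads from DNA absent in a reference can align to a similar repeat and be clipped at a consistent base, imitating a breakpoint at an intact locus. That matters when clipping is the only evidence of location. These strains come with uniquely anchored long reads across both exchanges, so the junctions are established and standard annotation applies.

1. Call the translocation against the usual reference, because both partner sequences are already represented there.

2. Refine each junction with split Illumina reads, since their base accuracy helps resolve small gains, losses and microhomology.

3. Record the orientation of both derived chromosomes and the neighbouring genes, because an exchange can interrupt a gene or give it a different promoter.

4. Design short amplicons across the new junctions and the original arrangements, so that every genotype gives a band and a failed reaction is recognisable.

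5. Test the parents and then the segregants, to validate the assay and confirm linkage with tolerance.

6. Catalogue the breakpoints as confirmed and the phenotype as associated, since linkage alone does not demonstrate function.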